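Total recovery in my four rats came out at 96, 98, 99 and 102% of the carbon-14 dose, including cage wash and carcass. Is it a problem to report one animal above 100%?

No, report the 102% as measured. Total recovery is the sum of many measurements divided by an estimated dose, and each carries a little error from weighing, subsampling, combustion and counting. When true recovery is close to complete, an individual animal will sometimes land just above 100%.

Your four values give a mean of 98.8% with a standard deviation of 2.5%, which is an excellent mass balance and comfortably within the 90 to 110% range commonly used for rats. Don't cap the value, exclude the animal or normalize the results to 100%, since that would hide the real precision of the study. No repeat analysis is needed.

Give the individual values and the mean, with urine, feces, cage wash and carcass listed separately. For the text, it is enough to say, "Recovery of administered radioactivity was essentially complete, averaging 98.8% of the dose (range 96 to 102%, n = 4), including cage wash and carcass."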